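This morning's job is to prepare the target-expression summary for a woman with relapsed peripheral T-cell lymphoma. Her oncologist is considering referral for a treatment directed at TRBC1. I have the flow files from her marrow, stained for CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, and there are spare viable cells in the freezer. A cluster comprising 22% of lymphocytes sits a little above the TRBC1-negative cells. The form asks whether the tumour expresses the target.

If I hurried and wrote "weakly positive", I could send her towards a treatment whose target her tumour lacks. I would be making two assumptions. The first is that this cluster is the lymphoma, when TRBC1-only staining often creates dim subsets among benign cells. The second is that dim signal identifies the isoform, when a TRBC1-dim mature neoplasm may well be TRBC2-restricted, perhaps more often than not. The evidence on frequency is limited, so I need to test her cells directly.

For now I will write: "A TRBC1-dim subset comprises 22% of lymphocytes. This may be artefactual and is indeterminate for clonality and isoform. Dual TRBC1/TRBC2 staining is recommended."

My plan has five steps.

1. I will exclude γδ cells and locate the tumour by its other markers, using her diagnostic phenotype as a guide. Gating on the dim cluster would only return my own assumption.
2. I will thaw the spare cells, stain both isoforms in the same tube, acquire at least 200 viable events in that gate, and plot TRBC1 against TRBC2.
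3. I will check that her normal T-cells fall into two clear groups. I expect TRBC2:TRBC1 ratios near 1.3 for CD4+ and 1.8 for CD8+ cells, and I will verify our cutoffs on thawed controls.
4. I will divide TRBC2-positive by TRBC1-positive events in the suspect gate. Below 0.18 means TRBC1 restriction, and above 5.7 means TRBC2 restriction. Anything between leaves restriction unproven, and I would then ask for tissue known to be involved.
5. If surface CD3 or TRBC is dim or missing, I will repeat with cytoplasmic staining. If neither isoform appears, I will report aberrant loss.

I will record surface and cytoplasmic findings separately, because the treatment needs a target on the outside of the cell. Only then can I complete the form.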